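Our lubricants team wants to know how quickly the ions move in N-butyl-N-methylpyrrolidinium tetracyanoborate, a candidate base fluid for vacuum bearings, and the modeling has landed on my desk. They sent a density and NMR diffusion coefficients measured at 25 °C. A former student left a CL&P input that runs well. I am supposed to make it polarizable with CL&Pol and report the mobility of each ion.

I need to find out where the student's anion charges came from. If they are CHELPG, good fixed-charge behavior proves little. Once dipoles can be induced, these anions may stick together and drag both diffusivities down by something like four to seven times.

The alternative is atomic dipole moment corrected Hirshfeld (ADCH) analysis, which apportions the electron density without fitting a potential. I'll feed Multiwfn the relaxed anion's wavefunction, take the corrected output, and equalize equivalent atoms while keeping exactly one negative charge. Those numbers go in ahead of the Drudes, with each core and its partner summing to the new value.

That only works if I leave cation–cation and anion–anion Lennard-Jones well depths alone and scale just the cross pairs. Otherwise I should expect an underdense, wildly mobile fluid, so I'll read the coefficients myself.

I'm extrapolating from thin phosphonium evidence, and pyrrolidinium could differ. I'll run both charge sets under identical settings, look for anion contacts that increase upon polarization, and let the team's density and diffusion values decide together.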